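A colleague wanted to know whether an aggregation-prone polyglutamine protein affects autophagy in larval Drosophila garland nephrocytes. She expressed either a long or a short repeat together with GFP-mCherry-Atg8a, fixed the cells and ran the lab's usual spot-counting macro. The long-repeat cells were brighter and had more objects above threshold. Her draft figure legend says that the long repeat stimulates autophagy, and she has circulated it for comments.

The legend may have the direction wrong. Nephrocytes apparently destroy this reporter rapidly, so extra brightness suggests reduced autophagy, and neither thresholded objects nor mCherry gives a dependable score. She should outline entire cells, subtract background from mean GFP, average per animal and divide by the short-repeat mean. A value above one points to less autophagy, provided reporter production is equal. This behavior has not held in every lab, so she should verify that Atg5 knockdown increases her signal and Tor knockdown decreases it before rewriting the legend.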